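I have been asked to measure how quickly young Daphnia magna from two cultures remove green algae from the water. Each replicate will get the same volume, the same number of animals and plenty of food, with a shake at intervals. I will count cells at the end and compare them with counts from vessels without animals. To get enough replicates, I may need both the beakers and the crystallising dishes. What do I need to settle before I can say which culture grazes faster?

The glassware comes first. Equal volumes stand deeper in narrower vessels, and these animals swim more slowly and clear less when the water is deep relative to its width. A few centimetres is enough. If one culture got the beakers and the other the dishes, I could report a vessel difference as a culture difference. My controls would not alert me, because this happens even when oxygen and animal-free cell counts agree.

So I want one model of vessel, one fill depth and one shaking schedule. If there are too few, I can run batches with both cultures in each.

Should mixing glassware become unavoidable, I will first decide what difference in clearance would matter. Then I will run both types simultaneously, each with six grazed and six animal-free vessels, matching body size, animal density, food, light and shaking. I can treat them as interchangeable only if the confidence interval excludes a difference that large. An unclear answer calls for more replicates.

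Batches are less work, so I will reserve one matching set of beakers and mark their fill lines.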